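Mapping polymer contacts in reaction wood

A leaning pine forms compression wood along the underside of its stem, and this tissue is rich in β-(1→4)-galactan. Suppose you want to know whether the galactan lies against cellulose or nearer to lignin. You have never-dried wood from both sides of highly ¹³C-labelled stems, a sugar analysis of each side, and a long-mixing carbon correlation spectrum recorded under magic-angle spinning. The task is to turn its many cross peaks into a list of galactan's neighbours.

A contact map requires reliable galactan shifts, since a cross peak within galactose can otherwise pass for a contact with cellulose. In primary walls, galactan is mobile enough to assign by rapidly recycled direct-polarisation INADEQUATE. In compression wood it is relatively immobile and disordered, even without drying. Its broad lines overlap cellulose, and INADEQUATE yields only fragments with either direct or cross polarisation (CP). Added water is unlikely to help. Instead, let spin diffusion reveal each residue from its most distinctive carbon, C4.

1. Record a 2D ¹³C–¹³C CP proton-driven spin diffusion (PDSD) spectrum with 30 ms mixing, which keeps transfer mostly within a residue. Use a 1 ms ramped contact, a 2 s recycle delay and about 7 ms of indirect acquisition. Room temperature, 600 MHz and 12 kHz spinning are suitable.
2. Measure the galactan-poor opposite wood, from the upper side of the stem, identically.
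3. Process both with 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect one.
4. Extract slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose.
5. At each position, calculate difference = compression slice − k × opposite slice. Start with the k that matches cellulose C4 at 89 ppm, then vary it and retain only peaks that hold their positions.
6. Look for a complete galactose pattern in each difference. The backbone should show C1 near 105 ppm, C2, C3 and C5 at 72–76 ppm, and C6 near 62 ppm. Check that the sugar analysis confirms enrichment.

Now return to the long-mixing spectrum, where around 400 ms admits neighbouring polymers. Treat additional cross peaks as candidate contacts, leaving overlapped ones unresolved.

The subtraction cannot measure amounts, because opposite wood has some galactan and differs in other polymers. Support is also limited to severe compression wood in young plants of one pine species. With other material, first compare 1D CP with direct polarisation at 2 s and 20 s delays. Sharp galactan lines favoured at 2 s justify INADEQUATE, while persistently broad ones call for CP-PDSD.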